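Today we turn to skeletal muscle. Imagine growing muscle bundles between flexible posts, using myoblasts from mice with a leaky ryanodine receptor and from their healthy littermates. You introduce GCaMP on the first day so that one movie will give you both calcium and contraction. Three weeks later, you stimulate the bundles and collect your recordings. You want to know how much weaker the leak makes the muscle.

The usual approach is to compare the groups directly, trusting a shared sensor to cancel, but that requires it to change both forces by the same proportion. GCaMP binds calcium all through culture. In a leaky cell, that might ease damage, while in a healthy cell it might simply blunt contraction. Both changes would narrow the gap.

So treat the sensor as you would a drug. Divide each genotype into untransduced, empty-vector and GCaMP bundles, with matched viral doses and several independent preparations. The posts report force without any fluorescence. Under identical recording conditions, divide mean mutant force by mean healthy force in each arm. One minus the untransduced ratio answers your question.

Now divide the GCaMP ratio by the empty-vector ratio. A value convincingly above one means the sensor conceals weakness, and the raw forces tell you which group moved.

This warning rests on limited evidence from phospholamban-mutant heart tissue. Your bundles could show no bias or the opposite one, which these arms will let you check.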